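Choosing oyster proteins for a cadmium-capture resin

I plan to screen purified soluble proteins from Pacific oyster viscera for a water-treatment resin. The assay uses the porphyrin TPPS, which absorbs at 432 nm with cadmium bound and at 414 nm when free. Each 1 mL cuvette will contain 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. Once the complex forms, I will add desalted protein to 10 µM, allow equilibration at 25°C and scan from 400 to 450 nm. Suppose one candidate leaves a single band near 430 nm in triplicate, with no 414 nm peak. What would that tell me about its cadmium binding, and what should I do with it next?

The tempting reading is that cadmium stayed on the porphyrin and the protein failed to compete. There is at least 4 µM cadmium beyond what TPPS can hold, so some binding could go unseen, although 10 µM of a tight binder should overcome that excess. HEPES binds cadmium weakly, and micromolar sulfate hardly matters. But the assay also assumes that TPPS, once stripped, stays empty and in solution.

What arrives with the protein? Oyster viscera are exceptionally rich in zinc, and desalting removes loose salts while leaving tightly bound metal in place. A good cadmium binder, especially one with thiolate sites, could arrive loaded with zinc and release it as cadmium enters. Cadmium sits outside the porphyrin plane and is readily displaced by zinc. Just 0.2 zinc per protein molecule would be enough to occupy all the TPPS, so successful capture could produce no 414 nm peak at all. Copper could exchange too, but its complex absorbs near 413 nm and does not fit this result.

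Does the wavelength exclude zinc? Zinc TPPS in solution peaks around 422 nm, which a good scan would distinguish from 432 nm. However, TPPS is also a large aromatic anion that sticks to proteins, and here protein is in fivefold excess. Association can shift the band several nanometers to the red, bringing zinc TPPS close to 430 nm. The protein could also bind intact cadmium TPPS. When cadmium leaves the porphyrin, the emptied dye still has its four sulfonates and its aromatic face, and it is surrounded by excess protein. It can stick just as a metal complex can, so masking needs no zinc at all. With only 18 nm between the two bands, a red shift of metal-free TPPS could remove the 414 nm peak and leave something resembling the starting complex. Triplicates would repeat that faithfully, and adding more protein would probably make it worse.

I cannot work out how far this particular protein would move the band. That takes a scan of protein and TPPS with no cadmium added. Following the cadmium with the dye left out, however, avoids the ambiguity whether the band belongs to empty porphyrin, its zinc complex or its cadmium complex.

I would score the result as inconclusive and keep the candidate, because protein-bound dye risks hiding real cadmium removal. Next, run equilibrium dialysis against cadmium in the same buffer without TPPS, measuring both sides by ICP-MS, with a protein-free control for metal losses.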